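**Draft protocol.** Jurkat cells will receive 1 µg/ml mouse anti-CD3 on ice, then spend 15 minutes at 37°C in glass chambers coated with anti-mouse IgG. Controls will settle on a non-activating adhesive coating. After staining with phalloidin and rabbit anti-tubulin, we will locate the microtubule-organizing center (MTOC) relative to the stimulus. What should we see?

**Comments.** Staining the stimulating antibody by mistake is no concern, since tubulin will be detected with an anti-rabbit secondary.

Closeness to a stimulus can deceive when cells can carry that stimulus inside, where it meets organelles by chance. Jurkat cells can do this to anti-CD3 beads, mimicking polarization. Here the reference is the chamber floor, which cannot be engulfed. Expect more MTOCs centered at the glass than in controls, and read that as polarization.

1. Run the protocol as drafted.
2. Collect z-stacks of random fields at about 0.2 µm steps.
3. Score every cell, reaching at least 70 per condition.
4. Count a cell as polarized when both side views show its MTOC centered and at the glass.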